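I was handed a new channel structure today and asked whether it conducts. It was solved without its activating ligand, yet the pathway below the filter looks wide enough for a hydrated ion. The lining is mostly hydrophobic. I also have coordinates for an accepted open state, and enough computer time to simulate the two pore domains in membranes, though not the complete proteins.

The natural first move is to pin the backbone, apply voltage and count ions. I like that it preserves the experimental structure. But what would a current tell me? If this cavity closes by drying, the helices may have to edge inward first, and I would have forbidden that. Even with mobile side chains, a closed channel could look fully open.

So I will pin it only for about 50 ns while water fills the cavity. Then all protein position restraints come off, for both structures. I need at least 200 ns without voltage, and longer if water counts, helix separations, lining orientations or hinge hydrogen bonds still drift. After that come five to ten free replicas, about 1 µs each, at 300 mV in 1 M KCl.

Could truncation simply make it collapse? I should look for modest, reproducible tightening, an intact tetramer, no intruding lipids and a control that stays wide. If water and current both drop far below that control, I will write "non-conducting after relaxation". Whether cells use that conformation remains another question.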